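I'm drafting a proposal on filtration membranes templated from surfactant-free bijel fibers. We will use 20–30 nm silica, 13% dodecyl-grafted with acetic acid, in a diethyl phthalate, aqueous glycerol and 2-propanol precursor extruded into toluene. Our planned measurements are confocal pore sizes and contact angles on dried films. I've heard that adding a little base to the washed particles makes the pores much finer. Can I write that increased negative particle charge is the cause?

You can call it the likely cause, but you cannot state it as fact. The effect itself needs no qualification. Three water washes leave this silica close to pH 3, and raising it to pH 8 before it enters 2-propanol reduces the pores from around 10 µm to under 1 µm, although aligned water cavities persist.

Charge is the strongest candidate, but NaOH also supplies sodium, neutralizes acid and may loosen aggregates. Pore images cannot separate those contributions. Your contact angles will not settle the matter either, since they vary little from pH 3 to 9, and dried films could miss a wetting change in the liquid.

In the methods, specify adding 0.1 M NaOH to the washed aqueous dispersion until it reaches pH 8, followed by two centrifugation and redispersion cycles in 2-propanol. Specify pore measurements from center to edge as well.

For the rationale, write: "Adjusting the dispersion to pH 8 before solvent exchange refines the pores about tenfold, most likely through increased negative charge retained by the particles in the alcohol."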